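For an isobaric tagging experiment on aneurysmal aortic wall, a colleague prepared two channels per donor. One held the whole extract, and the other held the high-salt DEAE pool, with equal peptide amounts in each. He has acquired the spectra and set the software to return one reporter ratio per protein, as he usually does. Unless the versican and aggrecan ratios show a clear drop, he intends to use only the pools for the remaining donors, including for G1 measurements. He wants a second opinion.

These reporter intensities come from a mixture of intact proteoglycans and pieces cut in the diseased wall. DEAE sorts that mixture by charge before any tag is attached. Pieces with glycosaminoglycan chains reach the high-salt pool, while chain-free G1 pieces such as versikine leave earlier. Because proteoglycans as a class are concentrated only around threefold, the loss wins, and G1 should be dimmer in the pool channel. G3 tends to be brighter. One ratio per protein can blend these into apparent stability, so his decision rule could approve the wrong sample.

He should export peptide intensities, add them within 50-residue windows, and draw log2(pool/extract) over each domain map. Matched donors can be compared by repeated-measures ANOVA with Bonferroni correction. That check matters because the evidence for a G3 gain is thin, and no fixed loss applies to any one peptide.

For the remaining donors, he should measure total extractable G1 in whole extract. An immunoblot showing versikine mainly in extract and early fractions, with large versican in the pool, would confirm that the column worked.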